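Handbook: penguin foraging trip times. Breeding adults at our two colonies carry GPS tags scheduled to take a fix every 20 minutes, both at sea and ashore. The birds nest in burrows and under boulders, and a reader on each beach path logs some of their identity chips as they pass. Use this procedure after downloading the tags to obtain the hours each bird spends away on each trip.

1. Examine gaps near colonies. Burrows block fixes, so cutting tracks at colony outlines can fuse successive trips, and flagging gaps leaves them fused.
2. Compute spare time = gap − (d1 + d2)/v from the bracketing distances to the colony and travel speed. Split when an incoming bird reappears outgoing with time for a visit.
3. Corroborate with chip readings and tune thresholds per colony, because birds may also rest offshore.
4. Add d1/v to the earlier fix for arrival, and subtract d2/v from the later for departure. Gap midpoints count nest time as foraging.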